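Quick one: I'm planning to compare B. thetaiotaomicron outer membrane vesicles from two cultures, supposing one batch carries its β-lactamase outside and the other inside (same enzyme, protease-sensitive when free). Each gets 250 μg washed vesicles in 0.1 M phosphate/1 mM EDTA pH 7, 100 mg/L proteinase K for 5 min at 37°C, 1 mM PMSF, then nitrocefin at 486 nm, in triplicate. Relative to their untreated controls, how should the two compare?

Let's draw two vesicles, one with enzyme facing out and one with enzyme in the lumen. Nitrocefin is about 500 Da and can cross through porins, so we expect a signal from both untreated batches. Entry may limit the internal enzyme's rate, but comparing each batch with its own control takes care of that.

Could proteinase K get inside too? At about 29 kDa, it is far too large for porins, so we would need big holes in a substantial fraction of the vesicles to lose the contrast. EDTA can loosen outer membranes by removing divalent cations, but 1 mM with a five-minute digestion and no detergent is unlikely to open most of them to a protein. A few damaged vesicles would cost us a little activity.

We might also wonder about PMSF, since this β-lactamase has an active-site serine. However, PMSF is generally a poor inhibitor of these enzymes, and it would need to be a strong one to erase the difference. Giving the controls the same PMSF and solvent accounts for any small effect.

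So we expect the outside batch to lose much or most of its activity, with a far shallower initial slope at 486 nm than its untreated control, although five minutes may leave some enzyme undigested. The inside batch should stay close to 100% of its control, because the membrane shields the enzyme from the protease while admitting the substrate.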